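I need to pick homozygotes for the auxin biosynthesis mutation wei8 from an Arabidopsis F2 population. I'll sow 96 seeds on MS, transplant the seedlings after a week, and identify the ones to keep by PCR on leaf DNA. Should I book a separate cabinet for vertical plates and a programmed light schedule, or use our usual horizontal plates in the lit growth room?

Searching for a mild mutant in easy conditions does sound hazardous, since a weakness can stay invisible until it is challenged. Indeed, wei8 roots look nearly normal on flat, lit plates, whereas three dark days and four light days on vertical plates bring out wandering growth and meristem degeneration.

But that can mislead you only if appearance decides which plants you keep. Your decision rests on DNA, which is the same in either position. Use the usual horizontal plates, transplant as planned and genotype every plant. The homozygotes may well look like their siblings, and PCR should still identify about 24 of them.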